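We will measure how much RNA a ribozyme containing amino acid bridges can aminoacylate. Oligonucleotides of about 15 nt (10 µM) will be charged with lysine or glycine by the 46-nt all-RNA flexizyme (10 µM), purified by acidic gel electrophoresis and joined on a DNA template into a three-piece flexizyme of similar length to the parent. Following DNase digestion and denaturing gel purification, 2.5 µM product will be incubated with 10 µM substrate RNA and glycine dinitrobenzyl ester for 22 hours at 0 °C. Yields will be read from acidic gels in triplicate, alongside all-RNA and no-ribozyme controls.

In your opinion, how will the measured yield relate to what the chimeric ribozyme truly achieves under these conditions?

My first thought is that the parent flexizyme could slip through, since it would migrate with the product on the final gel. But it must first survive the acidic gel, where 46 nt and 15 nt separate widely. Flexizymes also turn over poorly, so at 0 °C a trace could not mimic substantial charging. The contaminant would need to be an appreciable fraction of the 2.5 µM ribozyme, which seems unlikely with cleanly cut bands. A mock assembly without ligation would check this.

I also notice that ordinary RNA purification assumes a stable backbone, whereas these bridges contain a base-sensitive ester and an acid-sensitive phosphoramidate. However, tying up the amino group makes the ester much more stable than a free aminoacyl ester, so cool, prompt handling should leave most molecules intact. Any decay during the incubation is part of the ribozyme's real performance. The analytical gel only needs to preserve the product, an ordinary glycyl-RNA, which is exactly what acidic gels are suited to.

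I therefore expect the measured yield to track the chimera's true net yield closely, perhaps slightly low through hydrolysis during handling. With fourfold excess substrate, 25% charging corresponds to one surviving product per ribozyme.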